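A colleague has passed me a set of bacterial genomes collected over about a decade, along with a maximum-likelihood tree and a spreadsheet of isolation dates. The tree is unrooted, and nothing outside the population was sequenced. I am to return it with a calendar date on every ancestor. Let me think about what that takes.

A rushed answer could hang every date on the wrong root. TreeTime, and rtt before node.dating, choose it by root-to-tip regression, which ignores shared ancestry. Even under a true strict clock, I should expect roughly 20-40% of such fits to fail diagnostics, against a few percent when the root is known or estimated with the dates.

I'll therefore run BactDating on branch lengths in substitutions: `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. LSD or treedater with root search would also serve. Those rates rest on limited simulations, so I'll still check my fit in DiagnoDating.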